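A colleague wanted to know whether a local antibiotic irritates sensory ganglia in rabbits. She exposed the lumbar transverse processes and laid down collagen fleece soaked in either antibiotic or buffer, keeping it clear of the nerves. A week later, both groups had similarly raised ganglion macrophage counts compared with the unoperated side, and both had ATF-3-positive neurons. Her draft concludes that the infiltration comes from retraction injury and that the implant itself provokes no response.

The comparison supports only the claim that the antibiotic added no detectable effect. Every rabbit received collagen, which macrophages clear, and buffer-soaked collagen can draw them into ganglia and nerves that it probably never touches. The ATF-3 staining does not rescue her conclusion, because an operation alone can induce that marker just as strongly while recruiting fewer macrophages.

She should repeat the work with a third group given identical dissection and no fleece, staining for ATF-3 around day 1 and counting macrophages per area in ganglion and nerve around day 7. Surgery alone minus baseline estimates the operation's share. Buffer fleece minus surgery alone estimates the implant's, and antibiotic fleece minus buffer fleece estimates the drug's. Matching ATF-3 with extra macrophages in the fleece group would make retraction an inadequate explanation. The evidence for this effect is limited and comes from rats, so she needs her own estimate.

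Meanwhile, her draft should name the buffer-soaked fleece as a likely contributor that her design cannot separate from surgery.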